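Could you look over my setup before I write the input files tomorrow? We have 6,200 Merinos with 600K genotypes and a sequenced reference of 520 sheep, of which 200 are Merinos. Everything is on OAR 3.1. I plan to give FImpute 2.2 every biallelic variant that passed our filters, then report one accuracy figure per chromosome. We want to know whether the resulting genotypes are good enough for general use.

I would change both the variant list and the accuracy report.

Leave chromosome 10, 70–74 Mb, out of both genotype files and the map, and number the surviving markers consecutively. That segment holds a glut of sequence variants with little array coverage, and FImpute may abandon the chromosome over it. Record it as untested.

Support for this particular crash is thin, so survey your own files today. For every megabase, compare the numbers of chip markers and sequence variants with the chromosome's medians, and note where the first is low and the second high. Should another chromosome crash, its most lopsided block is the first thing to remove.

Retain and annotate suspect regions that do run, including the MHC near 25–28 Mb on chromosome 20.

A single accuracy figure will barely register these local problems. Instead, withhold 40 sequenced Merinos at a time over five rounds, hide their non-array genotypes and impute them. Graph the average true-versus-imputed correlation for each megabase. Windows below roughly 0.7 should not be relied on for association work.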